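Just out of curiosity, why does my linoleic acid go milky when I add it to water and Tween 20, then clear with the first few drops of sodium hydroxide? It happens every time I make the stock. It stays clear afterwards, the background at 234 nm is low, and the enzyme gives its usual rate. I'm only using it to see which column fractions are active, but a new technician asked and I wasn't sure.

You are making soap, and that is exactly what should happen.

1. Free linoleic acid is an oil that barely dissolves in water. The Tween disperses it, but as droplets large enough to scatter light, so it looks milky.
2. Sodium hydroxide removes the acid's proton, giving charged sodium linoleate.
3. Linoleate dissolves much more readily and forms mixed micelles with the Tween. These are too small to scatter much light, so the liquid clears.

Your low background at 234 nm shows little oxidation, and the usual enzyme rate says the stock is fine for screening fractions. Tell the technician that clearing is the cue that enough hydroxide has gone in, and carry on as you are.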